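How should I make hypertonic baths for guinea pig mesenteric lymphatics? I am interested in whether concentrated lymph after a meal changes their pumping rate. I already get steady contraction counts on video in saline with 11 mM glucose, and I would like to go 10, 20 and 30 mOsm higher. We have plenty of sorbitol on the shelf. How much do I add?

The usual recipe is about 1 mM of any sugar alcohol per extra mOsm, but that assumes the additive does nothing else. In rat diaphragm lymphatics, sorbitol around your top dose can halve frequency at unchanged osmolarity. You could therefore mistake a sorbitol dose response for an osmotic one, even after normalizing to baseline.

Use mannitol, and validate it, since guinea pig vessels may behave differently. First confirm that 11 mM glucose gives the same rate as about 5 mM, lowering it if necessary. Next, record 5 minutes in glucose-only saline and 20 minutes with part of that glucose exchanged for equimolar mannitol. Note how long the rate matches vessels left in glucose-only saline.

That duration is your entire mannitol allowance, including baseline. It is only about 20 minutes in rat diaphragm, so equilibrate without mannitol.

Take a 5-minute baseline in the mannitol control, then give each vessel one osmometer-checked bath containing an extra 10, 20 or 30 mM. Compare minute-by-minute counts with time-matched mannitol controls. High mannitol doses are not proven fully inert.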